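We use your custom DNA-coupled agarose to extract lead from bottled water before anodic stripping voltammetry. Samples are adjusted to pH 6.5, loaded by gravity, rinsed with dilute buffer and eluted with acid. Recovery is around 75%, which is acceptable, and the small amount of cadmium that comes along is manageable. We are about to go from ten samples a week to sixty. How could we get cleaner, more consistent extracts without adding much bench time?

I would improve the rinse and run fixed batches of ten to twelve columns in a rack, since parallel gravity columns add little handling. Your chemistry works, so keep the changes small.

- In dilute buffer, DNA holds cadmium and lead regardless of sequence. Try conditioning, loading and rinsing in cold 5 mM MgCl₂ at pH 6.0, rinsing with about 5 mL per 30 mg of sorbent. Magnesium probably masks nonspecific sites, though copper will still come along. Your DNA may behave differently, so compare this with your present method on triplicate spikes, adopting it only if cadmium falls and lead holds.
- Replace individual pH adjustment with a fixed addition of clean MES concentrate, giving 10 to 20 mM at your loading pH. Check it once on your most bicarbonate-rich water, which may need more, and confirm that it does not undo any gain from magnesium.
- Elute with two or three small portions, allowing a minute for each, and make up to a fixed weight. Keep to acid, because EDTA suppresses the lead stripping signal.
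- Rebuffer immediately afterwards, since acid damages DNA and shed fragments can foul the electrode. Prerinse new columns through one blank cycle.

Include a blank and a spiked sample in each batch, and log uses per column, retiring any that drift below about 65% recovery. Taking calibration standards through the columns corrects for a steady 75%, provided sample spikes agree.

If uneven flow remains the problem, a multichannel peristaltic pump at about 0.5 mL/min is the best upgrade. Strong vacuum compresses agarose and can dry the bed.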